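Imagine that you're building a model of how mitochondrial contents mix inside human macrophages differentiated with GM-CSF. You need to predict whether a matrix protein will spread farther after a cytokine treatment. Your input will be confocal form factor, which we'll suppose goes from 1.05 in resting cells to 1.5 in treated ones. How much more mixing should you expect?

You can't yet expect any. Wider spread needs longer connected compartments, and all you know is that round dots became less circular. Lengthening does that, but so does budding, and so do separate mitochondria blurred together.

Go back to the pictures. Compare lengths and areas with same-day controls, and judge the high scorers blind. Little budded bodies among smaller fragments point to fission, which could restrict spread. Put larger compartments into your model only if you see longer, smooth tubules and confirm their continuity at that time point.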